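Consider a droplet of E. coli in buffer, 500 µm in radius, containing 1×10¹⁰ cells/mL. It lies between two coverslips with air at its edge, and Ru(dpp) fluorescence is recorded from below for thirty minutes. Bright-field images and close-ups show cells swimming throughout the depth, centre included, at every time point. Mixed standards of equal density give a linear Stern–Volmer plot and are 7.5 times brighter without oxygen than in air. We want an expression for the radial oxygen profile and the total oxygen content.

Begin with how the signal arises. After background subtraction, the intensity is

I = T·I₀/(1 + Kc),

where I₀ is the unquenched signal, K is the quenching constant, c is oxygen concentration and T is the fraction of signal surviving passage through the suspension. Calibration works when sample and standards share the same T.

That condition fails when an anoxic centre makes cells stop and settle on the lower glass. Their layer lowers T and mimics oxygen, so such a core must be outlined in each bright-field frame and excluded. Here, however, cells swim throughout the depth at all times. There is no settled layer, the mixed standards apply, and the whole droplet can be converted.

Transport gives the same expectation. Balancing diffusion against consumption yields a penetration length L = √(D·c_sat/(k·n)). Take diffusivity D ≈ 2×10⁻⁵ cm²/s, saturation c_sat ≈ 1.5×10¹⁷ molecules/cm³, uptake k ≈ 4×10⁴ molecules per cell per second and the stated density n. Then L is roughly 900 µm, comfortably above the radius.

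The ordinary conversion follows in four steps.

1. Average the background-corrected intensity in concentric rings, from the edge all the way to the centre.

2. Divide by the air-saturated standard. Both T and I₀ cancel, leaving F = I/I_air = (1 + K·c_sat)/(1 + Kc).

3. Set c = 0 to obtain F₀ = 1 + K·c_sat = 7.5. Eliminating K gives the profile:

   c/c_sat = (F₀/F − 1)/(F₀ − 1) = (7.5/F − 1)/6.5.

4. For a gap of height h, obtain the total as N = 2πh∫c(r)r dr, integrating from zero to 500 µm.

Repeat these steps at each time point. Let the data set the edge value, since slow transfer from the air can hold it below saturation. The expected profile declines gently inward, and its central value can be reported as a measurement.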